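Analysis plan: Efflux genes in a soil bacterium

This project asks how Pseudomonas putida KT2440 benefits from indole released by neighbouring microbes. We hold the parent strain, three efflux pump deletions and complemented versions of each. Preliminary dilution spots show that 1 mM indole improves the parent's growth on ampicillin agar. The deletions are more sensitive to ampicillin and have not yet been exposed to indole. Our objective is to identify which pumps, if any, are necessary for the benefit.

Design. The unit of comparison will be each strain's indole response curve, because a deletion may move protection away from 1 mM and falsely appear to abolish it. Ampicillin will first be adjusted to inhibit all strains strongly and similarly. That dose and a drug-free control will be crossed with 0, 0.1, 0.25, 0.5 and 1 mM indole, enclosed separately by concentration and read at 24 hours. Unprotected strains will also receive 0.05 mM, 2 mM if tolerated, and neighbouring ampicillin doses.

Endpoint. With N(a,i) denoting viable count at ampicillin dose a and indole dose i, protection is P(i) = log10[N(a,i)/N(0,i)] − log10[N(a,0)/N(0,0)]. Empty spots will be entered as detection limits, and inhibition by indole alone will be flagged.

Interpretation. Reproducible protection anywhere will exclude a strict requirement. A displaced peak will suggest an altered effective dose, and a reduced peak a contribution. Only a flat curve across tolerated doses, restored by complementation, will support necessity within that range. Evidence for shifts is qualitative and mainly from P. aeruginosa, so we will assume neither their direction nor their size.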